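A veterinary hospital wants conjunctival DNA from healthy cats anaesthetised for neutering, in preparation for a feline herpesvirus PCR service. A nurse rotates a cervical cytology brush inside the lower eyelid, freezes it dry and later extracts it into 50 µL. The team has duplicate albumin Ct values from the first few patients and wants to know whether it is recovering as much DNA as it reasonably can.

The brush was built for a human cervix, and a cat's conjunctival sac is tiny. Stiffness helps detach cells, but detachment is only one term in the yield:

DNA ∝ cells contacted × fraction detached × fraction retained × fraction released.

A small, soft flocked swab can therefore win overall. Expect roughly fivefold more DNA, even in motionless cats, although which terms explain this is untested.

Because PCR multiplies template by (1 + E) per cycle, Ct = constant − log(DNA)/log(1 + E). Subtracting within a cat cancels the constant and anything its eyes share:

ΔCt = brush Ct − swab Ct, so swab yield/brush yield = (1 + E)^ΔCt.

Accordingly, randomise one eye to each device in uninflamed, infection-negative cats, using about 8 × (SD of ΔCt/difference sought)² + 2 animals. Extract identically, average the albumin duplicates and obtain efficiency E from a standard curve. Check the differences for normality, apply a paired t-test and insert their mean into the formula.

This ratio concerns host DNA. Establishing better herpesvirus detection requires infected cats.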